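When does "treated" mean "all treated"? Give cultured cells three premixed plasmids, and many that express one will fail to express the whole set. Nobody knows why, and adding DNA to a lipid transfection doesn't help, so a single marker overcounts complete cells.

Or inject a little tracer to mark mouse cortical neurons that project to the lower brain. It misses the earliest born, and assigning every unlabelled cell to the other class can reverse the apparent birth order. In both cases, coverage is assumed and the missed cells distort the answer.

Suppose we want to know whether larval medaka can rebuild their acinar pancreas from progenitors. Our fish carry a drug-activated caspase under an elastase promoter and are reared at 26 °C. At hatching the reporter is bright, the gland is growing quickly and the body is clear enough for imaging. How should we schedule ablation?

We too need to reach everyone, and anything missed keeps working. Here, young cells might activate the promoter only after the drug has gone, then multiply and hide the progenitors' contribution.

That is probably what happens in zebrafish. Despite a bright reporter, treatment during rapid proliferation, at 5–7 days after fertilization, leaves about 6% of the tissue. Treatment at 7–9 days removes virtually all of it and exposes a delayed recovery.

Medaka need their own dates. Label dividing cells with 48-hour EdU exposures at successive ages, find where proliferation drops, and pilot ablation on either side. Choose a window that leaves almost no dividing acinar cells through four days after washout.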